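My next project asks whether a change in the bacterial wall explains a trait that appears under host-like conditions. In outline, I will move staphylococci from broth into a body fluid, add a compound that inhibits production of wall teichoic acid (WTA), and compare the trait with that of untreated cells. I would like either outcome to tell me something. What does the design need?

It needs evidence that the compound kept WTA where it started. Without that, an unchanged trait could mean either that the extra polymer is irrelevant or that it accumulated anyway.

I know the second outcome is a real concern. Non-dividing S. aureus USA300 roughly doubles its WTA over 16 hours in human serum at 37 °C, and D-alanylated WTA remains above the broth level despite 128 µg/ml targocil. The cause is unknown. In that system I would use tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout, ideally each in its own culture, and expect a complete block of the rise. With another strain, fluid or duration, I can still shortlist drugs by pathway, but each has to be checked first.

My design therefore has four samples: the starting broth culture, fluid alone, fluid with my chosen compound, and fluid with tarocin A1. I'll count viable cells before and after incubation. Then I'll extract WTA from equal numbers of cells, resolve it on a 20% native polyacrylamide gel, and stain with 1 mg/ml alcian blue. An enzymatic assay on those extracts will give me D-alanine.

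The first question is whether fluid alone raises WTA at all. If it doesn't, there is no increase to inhibit. If it does, I'll work out (inhibitor − broth)/(fluid − broth). Zero means the rise was prevented, and one means all of it remains. I want a value close to zero without a loss of viable cells.

Should only tarocin A1 pass, my compound is insufficient at that dose and I'll switch. Should both fail, neither is validated and I'll test another candidate. I'll interpret the trait once a drug passes, and word my conclusion around the added WTA, since the original polymer will still be there.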